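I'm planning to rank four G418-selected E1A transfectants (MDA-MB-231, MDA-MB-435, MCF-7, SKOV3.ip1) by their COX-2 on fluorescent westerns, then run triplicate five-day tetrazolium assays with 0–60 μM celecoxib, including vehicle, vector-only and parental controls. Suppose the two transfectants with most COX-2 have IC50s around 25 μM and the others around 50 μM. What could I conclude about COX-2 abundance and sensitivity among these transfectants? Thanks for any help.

You could conclude that, among these four transfectants, higher COX-2 abundance goes with greater celecoxib sensitivity. The two high expressers need about half as much drug to halve the five-day tetrazolium signal. That is a descriptive association, and it does not establish that COX-2 sets the sensitivity.

E1A could change COX-2 expression, so it is natural to ask whether the high and low labels are trustworthy. That would matter if you ranked the parental lines and then applied their labels to the transfectants. However, you are measuring COX-2 in the same transfectants that receive the drug, so any shift caused by E1A is already included in the ranking. Even a complete reordering relative to the parents would leave your comparison intact. The parental and vector-only controls answer the separate question of whether E1A or selection changed each line's sensitivity.

A twofold IC50 difference is normally resolvable in this assay if the replicates agree. Both values fall within your dose range, although the estimates near 50 μM will be less precise because the curves stop at 60 μM. Fluorescent westerns, normalised for loading and read in the linear range, are well suited to the ranking.

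The claim stops at association because you have four different genetic backgrounds, with only two in each group. Celecoxib also affects other targets at tens of micromolar, well above the concentrations needed to inhibit COX-2. A causal claim would require changing COX-2 within one background, but the question you asked does not need that.

You could report it this way: "Among four E1A transfectants, the two with the highest COX-2 abundance were approximately twofold more sensitive to celecoxib, with IC50 values of about 25 μM versus 50 μM."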